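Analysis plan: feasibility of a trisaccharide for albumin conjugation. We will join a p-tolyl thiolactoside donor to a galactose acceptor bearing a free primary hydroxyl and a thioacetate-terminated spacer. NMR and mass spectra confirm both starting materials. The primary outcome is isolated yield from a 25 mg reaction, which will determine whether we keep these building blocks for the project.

Ordinarily we would add promoter to both partners together, but it probably also attacks the spacer's thioester, so a negligible yield could wrongly condemn usable building blocks. We will therefore treat the donor alone with AgOTf (3 equivalents), then p-toluenesulfenyl chloride (1.0 equivalent, no excess), in dry dichloromethane at −78 °C. Acceptor (0.9 equivalent) will follow only after TLC shows no donor, with subsequent warming to −20 °C. Because precedent is narrow, our own yield will decide feasibility, counting only material with the correct mass and intact S-acetyl NMR signals.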